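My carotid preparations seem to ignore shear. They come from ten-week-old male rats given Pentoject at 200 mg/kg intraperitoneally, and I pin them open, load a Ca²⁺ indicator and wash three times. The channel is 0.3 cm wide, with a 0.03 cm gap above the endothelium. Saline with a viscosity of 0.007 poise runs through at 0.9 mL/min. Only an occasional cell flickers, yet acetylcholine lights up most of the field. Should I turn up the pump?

Leave the pump setting alone. Shear is 6ηQ/(wh²), so your flow of 0.015 cm³/s gives (6 × 0.007 × 0.015)/(0.3 × 0.03²), or about 2.3 dyn/cm². That should recruit almost the entire field. Collect the outflow for a minute to verify delivery.

If delivery is correct, Pentoject is the leading suspect. Its suppression of flow signalling outlasts washing while sparing the acetylcholine response, probably because added acetylcholine bypasses the release step that flow relies on.

Kill your next few rats with a rising CO₂ concentration under your approved procedure, and confirm death by a method that leaves the neck intact. Make fresh saline with 5 mM glucose and 2 mM pyruvate. Record two agonist-free flow periods 20 minutes apart, then give 100 nM acetylcholine separately. Report the percentage of responders to each stimulus, along with every drug the animal received.

If flow responses appear, stay with CO₂. Euthatal seems to spare them, but the brand difference rests on limited evidence. Validate any injectable product against CO₂ using flow before you depend on it.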